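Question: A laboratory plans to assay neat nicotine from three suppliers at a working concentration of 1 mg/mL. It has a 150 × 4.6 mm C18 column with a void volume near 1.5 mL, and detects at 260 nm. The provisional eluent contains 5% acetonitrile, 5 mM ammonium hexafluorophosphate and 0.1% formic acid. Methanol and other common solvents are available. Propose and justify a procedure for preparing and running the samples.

Model answer: The analyte is scarcely retained by itself and depends on a dilute counterion in the eluent. In such a system, the liquid carrying the sample can affect peak shape at surprisingly small volumes, even when retention is adequate. Both a perturbed counterion equilibrium and counterion-stabilized conformers have been suggested, and neither is established.

Here the counterion is hexafluorophosphate. An obvious procedure would be to inject 1 µL in methanol, arguing that 0.07% of the void volume cannot matter. At 5 mM, however, that injection can distort the nicotine peak, and do so inconsistently. An artefact could then be reported as a difference in quality between suppliers.

The laboratory should use 20 mM salt in the aqueous component, keep the acid and acetonitrile as proposed, and work at 25 °C. It should weigh samples and standards, dissolve them in this mobile phase, and inject 1 µL. Intermediate salt levels cannot be assumed safe, because the threshold is unknown. If low salt and methanol were both compulsory, the volume should fall to 0.5 µL. Before suppliers are compared, about six injections of the strongest solution should agree in outline as well as area.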